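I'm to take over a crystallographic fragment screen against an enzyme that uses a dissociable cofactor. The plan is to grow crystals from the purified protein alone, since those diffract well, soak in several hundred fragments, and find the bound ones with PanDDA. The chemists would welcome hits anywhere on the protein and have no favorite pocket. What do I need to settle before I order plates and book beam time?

I should compare a few crystals grown with and without the cofactor before committing the library to either form. Good diffraction doesn't tell me whether the loops around the empty site are ordered. PanDDA looks for places where one dataset departs from the others, so loops that vary between crystals can be flagged as if something had bound. An enzyme that needs its cofactor to hold those loops in place can give enough false events to swamp a screen. I don't know whether mine is like that, and a few datasets are a cheap way to look.

First I'll co-crystallize some protein with the cofactor, collect both forms and refine them. Then I'll look around the cofactor site. Is the loop density continuous? Are the B-factors close to those of the surrounding protein? Do the crystals agree with each other?

If the cofactor orders the loops, I'll screen co-crystals. If the apo loops are already ordered and consistent, I'll try an apo pilot. If both forms are disordered, I'll try another construct or crystal form. If I can't make the comparison, I'll include the cofactor.

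Filling the pocket means giving up hits in it, but the chemists haven't asked for that site, and they need interpretable maps everywhere else. Had it been their target, I would use apo crystals and begin with a pilot.

With the form chosen, I'll build the search model as completely as the density allows, which costs little. I'll settle on soaking conditions the crystals tolerate, soak the library, flash-cool two crystals per fragment, collect the data and run PanDDA. I'll inspect any leftover density beside a ligand, since a fragment can stabilize a real alternative conformation.

So this week's job is two small crystallization plates, one with cofactor and one without.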